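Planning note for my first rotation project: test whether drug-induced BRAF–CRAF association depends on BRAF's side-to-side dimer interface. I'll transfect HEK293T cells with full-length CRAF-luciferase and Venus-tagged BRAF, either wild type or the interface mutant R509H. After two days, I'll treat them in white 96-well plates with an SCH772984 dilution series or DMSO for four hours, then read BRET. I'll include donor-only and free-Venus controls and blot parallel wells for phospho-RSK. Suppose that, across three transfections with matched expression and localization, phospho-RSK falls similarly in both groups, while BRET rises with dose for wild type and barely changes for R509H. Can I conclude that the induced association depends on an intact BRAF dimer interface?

Your interpretation depends first on how the drug acts. SCH772984 inhibits ERK, relieving negative feedback on RAF and on upstream RAS activation, which favours BRAF–CRAF association. With a RAF inhibitor, you might worry that the mutation had altered drug binding, but here the target is the same endogenous ERK in both groups. The similar fall in phospho-RSK shows that both had pathway activity to inhibit and that the drug worked comparably.

The most plausible way for the BRET rise to mislead you is that active RAS recruits both RAFs to the membrane, where crowding produces energy transfer without direct contact. Free Venus would not fully control for that. However, R509H retains its RAS-binding domain and has matched expression and localization, so it should experience much the same crowding. Its nearly flat response argues strongly against that explanation. A direct effect of the compound on luciferase or Venus should likewise appear in both groups or in your controls.

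Could the mutant fail for a reason unrelated to the interface? Matching across three transfections makes low abundance, a different donor-to-acceptor ratio or mislocalization unlikely. R509H is a well-characterized substitution in the side-to-side contact itself, and the tags are identical, so global misfolding or a coincidental change in tag orientation is a much less natural explanation. It does reduce dimer-dependent kinase activity, but that follows from disrupting the interface, and your phospho-RSK result argues against those cells simply having no ERK feedback to release. Nor does the mutation need to abolish all basal association, since your claim concerns the induced increase.

With those results, the risk of misattributing the effect is small. Go ahead as planned, and you can conclude that the SCH772984-induced BRAF–CRAF association, as measured by BRET in these cells, depends on an intact BRAF dimer interface.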